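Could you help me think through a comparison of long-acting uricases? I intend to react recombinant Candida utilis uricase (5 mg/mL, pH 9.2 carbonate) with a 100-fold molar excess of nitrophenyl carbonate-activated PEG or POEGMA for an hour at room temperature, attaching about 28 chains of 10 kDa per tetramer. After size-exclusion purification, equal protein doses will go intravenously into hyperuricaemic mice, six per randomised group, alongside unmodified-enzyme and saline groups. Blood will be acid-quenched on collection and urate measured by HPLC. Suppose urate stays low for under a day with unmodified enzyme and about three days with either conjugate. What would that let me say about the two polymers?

Let's start with what we are measuring. Urate stays low for as long as enough active enzyme remains in circulation, so duration reflects both starting activity and clearance.

Could coupling spoil the activity? An hour at pH 9.2 is mild for Candida uricase, which works well in alkaline solution. We are adding about seven chains per subunit, but these form a hydrated coat that hinders large proteins far more than small molecules such as urate and oxygen. Some loss is plausible, but severe inactivation would contradict three days of urate control. Any loss would also work against the conjugates in our comparison with unmodified enzyme.

Could unequal losses hide a difference between the polymers? With roughly exponential clearance, halving the starting activity costs us about one half-life of effect. We would therefore need a substantial activity gap, offset by an opposite difference in clearance, to manufacture a tie. With matched chemistry and chain numbers, that is unlikely, and a quick specific-activity assay would check it. Meanwhile, the acid quench stops circulating enzyme from consuming urate in the tube, so we can trust the low readings.

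We could say that both polymers extend urate lowering from under a day to about three days, and that POEGMA performs comparably to PEG at this protein dose, in this model and within our sampling resolution. That is a sound single-dose efficacy comparison. Claims of equal half-lives, lower immunogenicity or better performance on repeated dosing would need their own measurements.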